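At 100 J/m² of ultraviolet light, some environmental bacteria show no rise in mutants, although a small fraction of that dose gives a large one. Heavy killing probably removes the cells that would have been counted.

Tooth enamel coated with a guiding peptide regrows aligned crystals in artificial saliva. In a strongly supersaturated solution it gathers disordered deposits, probably from spontaneous precipitation. In both cases, the stronger treatment gives less of what is wanted.

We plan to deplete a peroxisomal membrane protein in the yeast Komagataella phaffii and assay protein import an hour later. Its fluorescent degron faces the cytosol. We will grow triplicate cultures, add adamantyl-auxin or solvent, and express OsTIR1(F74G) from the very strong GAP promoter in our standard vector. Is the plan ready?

One input is fixed at a high level without a gentler trial, so it could lie on the falling side of an optimum.

| Role | Bacteria | Enamel | Yeast |
|---|---|---|---|
| Input | Ultraviolet | Mineral | Receptor |
| Goal | Mutants | Aligned crystals | Depletion |

If this pattern holds, residual protein could sustain import and hide its role.

In Saccharomyces, the equivalent promoter, TDH3, can leave more target and cause more untreated loss than moderate ADH1. Komagataella may differ, so first add moderate and weak promoter versions. Measure target at 0, 30 and 60 minutes against a receptor-free strain. Assay import in the version with least remaining at an hour and acceptable loss before auxin.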